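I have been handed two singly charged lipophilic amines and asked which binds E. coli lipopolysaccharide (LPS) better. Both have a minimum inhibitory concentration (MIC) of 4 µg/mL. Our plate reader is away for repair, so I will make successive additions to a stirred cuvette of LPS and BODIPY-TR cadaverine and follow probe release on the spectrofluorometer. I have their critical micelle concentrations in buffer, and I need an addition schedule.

Fluorescence from such mixtures can rise early, then fall from about twice the MIC, probably because micelles of amine and LPS quench the released probe. If I chase a plateau, I could understate binding. Neither staying below the critical micelle concentration nor a normal LPS-free cuvette would protect me. I will step through cumulative concentrations of 0.5, 1, 2 and 4 µg/mL, correct for dilution, and compare rising portions at matched molarity. Even 1 µg/mL may release plenty. Since the evidence is slim, I will first take one cuvette to 16 µg/mL to locate the peak.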